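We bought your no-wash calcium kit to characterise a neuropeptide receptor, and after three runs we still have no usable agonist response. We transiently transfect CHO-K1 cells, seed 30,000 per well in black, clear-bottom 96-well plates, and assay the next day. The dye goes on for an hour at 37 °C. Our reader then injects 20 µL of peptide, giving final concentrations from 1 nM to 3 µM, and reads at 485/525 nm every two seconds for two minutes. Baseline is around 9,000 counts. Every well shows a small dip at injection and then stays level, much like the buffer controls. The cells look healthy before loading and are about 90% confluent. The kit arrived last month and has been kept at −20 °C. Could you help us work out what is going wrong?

My best bet is that your receptor is not coupling to calcium. Many neuropeptide receptors signal through Gi or Gs and give little response in CHO-K1 cells without help. The small dip also occurs with buffer, so it is an injection artefact.

First, inject 10 µM ATP, which activates endogenous P2Y receptors, and 1 to 5 µM ionomycin into separate wells. If ATP works, the dye, cells and reader are fine, and the first three causes below apply.

1. The receptor needs a different G protein. Check its coupling in the IUPHAR/BPS Guide to Pharmacology, then cotransfect Gα16, or Gqi5 for a Gi receptor, starting at a 1:1 DNA ratio.

2. Surface expression is too low. Check transfection with a fluorescent reporter in separate wells, stain for the receptor if it has an extracellular tag, and compare 24 with 48 hours. Avoid GFP in assay wells because it overlaps with the dye.

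3. The peptide is inactive or sticking to plastic. Dilute a fresh aliquot in low-binding tubes with 0.1% BSA, and confirm that it has any required modification, such as amidation.

4. Loading or detection is failing, which is likely if ionomycin is also weak. CHO cells export dye, so include 2.5 mM probenecid unless it is already present. Read from the bottom, and check that your 9,000 counts clearly exceed wells containing dye but no cells.

If ionomycin works but ATP does not, load in serum-free HBSS with calcium and 20 mM HEPES, and check that injection is not stripping the monolayer.

For the next plate, compare receptor alone, receptor plus G protein, and empty vector plus G protein. Test each in triplicate with buffer, 1 µM peptide, ATP and ionomycin, recording 20 seconds of baseline. If expression and controls are good but the peptide still does nothing, switch to a cAMP assay, with forskolin stimulation for a Gi receptor.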